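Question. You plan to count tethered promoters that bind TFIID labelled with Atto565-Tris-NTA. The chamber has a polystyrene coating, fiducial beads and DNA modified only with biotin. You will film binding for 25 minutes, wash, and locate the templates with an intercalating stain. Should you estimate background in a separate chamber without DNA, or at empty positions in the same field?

Model answer. Drift between movie and map is the obvious concern, but the beads allow its correction.

Both partners are seen through added dyes, and a reporter can change the interaction it reports. In brain slices, for example, fusing luciferase to a clock protein possibly weakens its response to a partner. In colocalization, Atto633 on DNA has been reported to attract Atto565-Tris-NTA, giving false binding that neither background estimate would capture. Such a dye is best cut off after mapping, since bleaching leaves its remnants attached.

That artifact, however, needs a dye on the DNA while protein is binding. Here the stain arrives after the movie ends, so it cannot have caused any recorded event.

Use empty positions in the same field, which share the templates' coating, illumination and protein concentration. Score them with the same radius and time window, and correct for background as usual.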